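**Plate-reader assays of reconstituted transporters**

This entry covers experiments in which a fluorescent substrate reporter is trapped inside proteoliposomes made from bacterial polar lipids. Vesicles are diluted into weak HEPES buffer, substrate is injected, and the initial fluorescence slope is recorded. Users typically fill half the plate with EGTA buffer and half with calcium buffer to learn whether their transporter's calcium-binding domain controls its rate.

1. Form the vesicles with magnesium present. At low salt, chelation alone apparently destabilises anionic membranes, so calcium can restore transport and mimic regulation.
2. Keep about 1.5 mM free Mg²⁺ in every well and wash, allowing for binding to EGTA. Both conditions then supply counter-charges to the lipids.
3. Include a construct lacking the sensor. Accept regulation only if the full protein responds and this construct does not.
4. Check reporter leakage and calcium sensitivity, because the evidence for this precaution comes from radiolabel exchange by one carrier.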